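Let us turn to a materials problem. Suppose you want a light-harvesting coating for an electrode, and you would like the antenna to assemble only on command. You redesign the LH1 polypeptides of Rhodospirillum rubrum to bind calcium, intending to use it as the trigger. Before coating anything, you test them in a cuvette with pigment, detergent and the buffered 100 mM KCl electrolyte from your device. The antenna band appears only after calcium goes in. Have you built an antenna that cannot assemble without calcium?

You cannot tell yet, because the electrolyte may be holding your switch off. Redesigned chains are often only just stable, and an ionic strength of about 0.06 molar can be enough to erase their calcium-free assembly. Take away the salt and they may come together unprompted. So we ask the question near 0.02 molar.

Start with the arithmetic. Multiply each ion's molarity by its charge squared, add everything up, chelators included, and halve the total. That is I = ½Σcz². Your KCl alone gives 0.1 molar. Would the textbook buffer, 50 millimolar phosphate at pH 7.5, be safer? It gives about 0.12, and it precipitates your trigger. Could you show that the natural protein assembles in your electrolyte? Perhaps, but wild type withstands salt that a weakened design cannot.

What you need is plain Tris, made from 435 milligrams of the base and 221 milligrams of the hydrochloride in 100 milliliters. That comes to about 0.015 molar in ionic strength, provided you add no salt and resist adjusting the pH back and forth.

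Now take the α and β chains that were designed together and add bacteriochlorophyll. Bring octyl glucoside down from 0.9 percent, through 0.75, to about 0.64, watching for the best B820 subunit band. Split the sample, put 5 millimolar calcium chloride in one half, and take both to 4 degrees Celsius. Another tube gets 15 millimolar sodium chloride instead, to supply equal ionic strength without calcium. Then do it all again with progressively more salt. We have little evidence on where the limit lies, and no known mechanism, so measure your own.

Finally, compare B820 and LH1 with free pigment, and consider peak wavelength separately, because yield can change while the peak stays put. If some antenna forms without calcium, your trigger is an enhancer, and you state by what factor and at what ionic strength. If none appears, you say that you detected none under the conditions you tried.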